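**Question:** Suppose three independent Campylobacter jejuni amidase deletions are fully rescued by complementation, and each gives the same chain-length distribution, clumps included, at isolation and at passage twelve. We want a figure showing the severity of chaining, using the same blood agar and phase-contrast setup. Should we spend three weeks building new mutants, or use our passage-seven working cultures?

**Best answer:** Many would worry about effects on downstream genes, but full rescue ties the chaining to the amidase.

More relevant is that you would be judging a defect in distant descendants of the cells that first had it. Repeated growth gives a population time to adapt, so the damage can look smaller than it was. A C. jejuni amidase mutant can lose its longest chains within about five passages, with no suppressor detectable by sequencing.

For that to spoil your figure, though, chaining would have to change between isolation and passage seven. Your independent isolates keep their whole distributions out to passage twelve. That agreement between fresh cells and their descendants is exactly what justifies using passaged material for this trait.

Use the working cultures. Image them as usual, plot the chain lengths, and give the passage number in the legend.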